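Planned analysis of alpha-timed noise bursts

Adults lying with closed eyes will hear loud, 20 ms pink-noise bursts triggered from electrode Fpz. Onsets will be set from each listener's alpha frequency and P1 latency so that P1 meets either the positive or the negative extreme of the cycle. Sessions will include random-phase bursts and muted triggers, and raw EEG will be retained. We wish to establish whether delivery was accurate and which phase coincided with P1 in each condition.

All primary phase estimates will be causal. With zero-phase filtering, a half-cycle difference at onset can shrink to a few tens of degrees by P1, probably through backward leakage of later evoked activity. We will therefore neither accept good onset phases as validating such estimates nor count their convergence as failed delivery.

Raw windows will terminate at onset or at P1. In each window's Fourier spectrum, negative frequencies will be zeroed and positive ones doubled. The result will be multiplied by the complex response of a causal filter spanning 75% to 125% of the listener's alpha frequency and inverted, with the terminal sample supplying the phase.

Delivery will be evaluated at onset through the mean of exp(i × error), with error in radians, whose angle and length measure bias and consistency. Sharing an algorithm with the trigger would inflate apparent accuracy.

As a control, both pipelines will process muted trials with the average random-phase response added, testing whether convergence appears without resetting. Because causal filters lag, opposite P1 phases will indicate the prior rhythm's course without establishing that it persisted.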